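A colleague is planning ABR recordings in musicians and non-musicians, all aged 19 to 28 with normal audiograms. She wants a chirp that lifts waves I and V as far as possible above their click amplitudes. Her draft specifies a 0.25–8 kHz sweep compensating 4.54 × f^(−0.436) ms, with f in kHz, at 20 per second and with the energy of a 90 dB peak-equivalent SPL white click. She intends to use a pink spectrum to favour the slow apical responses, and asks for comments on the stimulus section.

Change the spectrum from pink to white, and keep the sweep range, delay curve, rate and energy as drafted.

Both of her target waves argue for this. In listeners like hers, a white chirp makes wave V substantially larger than a matched click does, and deepens the wave-I trough more modestly. A pink chirp adds much less to wave V and little or nothing to wave I.

Favouring the apex sounds sensible, since that is where responses are most spread out in time. Yet the band below 0.5 kHz gains about 40% over its matched click with either spectrum. The difference lies in the higher bands, which hold nearly steady with a white chirp but fall with a pink one, by as much as a third at the base. She would pay that price for no better apical percentage.

The draft should also include a recorded click with the chirp's spectrum and energy. Shifting click responses in software cannot expose a band that shrinks. I recommend going ahead in both groups with a white chirp and its matched white click.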